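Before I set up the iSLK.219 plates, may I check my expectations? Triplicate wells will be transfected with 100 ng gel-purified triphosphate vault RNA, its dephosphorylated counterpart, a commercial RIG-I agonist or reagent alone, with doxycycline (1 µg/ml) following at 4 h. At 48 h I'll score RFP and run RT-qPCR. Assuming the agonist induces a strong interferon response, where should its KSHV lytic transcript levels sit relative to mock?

The first thing I notice is the order of additions. In iSLK.219 cells, doxycycline switches on an RTA transgene that sits outside the viral genome, so you are forcing reactivation only four hours after delivering the agonist. Is that enough of a head start for interferon to matter?

I think it is. RIG-I signalling begins within a few hours of transfection, and interferon-stimulated genes build up over the following several hours. RTA also has to be made and accumulate, and the lytic cascade then unfolds over one to three days. KSHV does encode interferon antagonists, but most are lytic products that will arrive after the response is under way. Secreted interferon will also reach cells that missed the transfection. Given the strong response you are assuming, the antiviral state should be in place for most of your 48 hours.

The transgene does affect which transcripts are informative. ORF50 primers may detect doxycycline-driven RTA as well as the viral message, so I would read the effect from genes such as PAN, ORF57 and K8.1, normalised to a stable host transcript.

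Those lytic transcripts should sit clearly below the reagent-only, doxycycline-treated mock, plausibly by severalfold, although the exact size is hard to predict. They will probably remain above uninduced levels. Since RFP is driven by the PAN promoter, you should also see fewer red cells in the agonist wells, giving you a benchmark for suppression by the vault RNA.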